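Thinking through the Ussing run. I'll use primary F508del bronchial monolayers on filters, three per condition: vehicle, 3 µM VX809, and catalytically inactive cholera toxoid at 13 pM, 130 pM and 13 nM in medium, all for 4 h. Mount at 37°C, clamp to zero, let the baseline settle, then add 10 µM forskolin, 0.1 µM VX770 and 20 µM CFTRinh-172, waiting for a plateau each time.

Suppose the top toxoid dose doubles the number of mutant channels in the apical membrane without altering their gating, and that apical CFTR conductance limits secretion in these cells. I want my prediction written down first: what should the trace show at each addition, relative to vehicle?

I first wonder whether the toxoid could injure the monolayers. Without catalytic activity it shouldn't raise cAMP, and 13 nM for four hours is unlikely to disrupt junctions. With matching bath solutions and voltage clamped to zero, a modest leak carries almost no net current anyway. Distortion would take substantial damage, which I'd see as a fall in resistance.

I also haven't included amiloride, so sodium absorption may dominate the baseline and reduce the driving force for chloride exit. Adding it would give cleaner responses, but it should affect both groups alike, and I'm assuming CFTR conductance is limiting. Twice the channels with unchanged gating should therefore give about twice the CFTR current, though not twice the total current.

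At 13 nM toxoid, I predict a baseline close to vehicle, a forskolin rise about twice vehicle's small response, and a further VX770 rise also about twice as large, with the same fold potentiation. CFTRinh-172 should then cause about twice the drop, bringing both traces to a similar residual level. That drop is my best measure of the doubling. The lower doses should lie between vehicle and the top dose, possibly indistinguishable from vehicle, and VX809 may give only modest correction after four hours.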